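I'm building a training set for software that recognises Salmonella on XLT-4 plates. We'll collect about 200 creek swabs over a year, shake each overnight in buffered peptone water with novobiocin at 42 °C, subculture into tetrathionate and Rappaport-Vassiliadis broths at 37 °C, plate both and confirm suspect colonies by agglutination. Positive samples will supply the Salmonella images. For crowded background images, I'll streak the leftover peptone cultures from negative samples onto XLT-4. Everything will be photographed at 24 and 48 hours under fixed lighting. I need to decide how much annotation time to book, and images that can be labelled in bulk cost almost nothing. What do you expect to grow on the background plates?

The background plates will come from a different culture than the one that defines a sample as negative. That only permits bulk labelling if the two selective broths reliably recover whatever Salmonella the peptone contains.

The temperatures matter here. In cool, plain peptone, creek flora would swamp Salmonella, and direct streaks would seldom reveal it. Much above 42 °C, Salmonella itself would struggle. At 42 °C with novobiocin and shaking, the first step is already a selective enrichment, and Salmonella could reach plateable numbers overnight. Injured cells might die, but they would be missing from both routes and would not corrupt the labels.

The second step, at 37 °C, is more permissive than those broths would be at 42 °C. Further enrichment need not keep improving recovery. If Salmonella is already near its ceiling, surviving competitors can regain ground, and some strains tolerate the broths poorly. Using both reduces that risk, but a negative sample could still yield Salmonella from its peptone.

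Could the plates instead be nearly empty? XLT-4 strongly suppresses Proteus and Gram-positive organisms, but an overnight culture should supply plenty of tolerant Enterobacter, Klebsiella, Citrobacter and E. coli, so I doubt that will be common. Fixed lighting removes most photographic variation. Longer incubation is less helpful, because by 48 hours some Citrobacter may darken alongside slow Salmonella, so colour alone will not settle identity.

I therefore expect mostly crowded yellow or cream coliform growth, some pink or dark lookalikes, and real Salmonella on a minority of the supposedly negative plates. I would book individual annotation for about a quarter of the background plates, as a budgeting allowance, and bulk label the rest. My one precaution would be to screen each plate at both readings and hold back any with black-centred or pink colonies until those have been confirmed by agglutination. I am confident about the dominant flora, and think some missed Salmonella more likely than not, though I am unsure how often it will appear.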